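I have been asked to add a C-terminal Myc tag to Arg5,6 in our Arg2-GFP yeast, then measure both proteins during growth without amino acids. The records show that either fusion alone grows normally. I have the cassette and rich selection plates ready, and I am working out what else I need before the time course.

My instinct is that cleavage puts Myc on the reductase, leaving Arg2's kinase partner alone. But these two harmless tags can still cause arginine auxotrophy together, so knowing who binds whom cannot clear them. My rich plates would hide it.

I will wash untagged cells, both singles and independent doubles, then spot tenfold dilutions from OD 0.5 on rich medium and on minimal medium with and without 1 mM arginine. If only the doubles need arginine, I will measure the singles separately. Each new genotype gets retested, because the failing pair can change.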